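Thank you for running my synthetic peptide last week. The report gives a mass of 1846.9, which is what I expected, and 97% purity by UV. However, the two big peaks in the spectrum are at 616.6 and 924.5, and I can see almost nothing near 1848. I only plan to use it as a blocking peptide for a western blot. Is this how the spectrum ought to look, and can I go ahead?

Yes, that is just how it should look, and you can go ahead. In electrospray, a peptide of this size usually picks up two or three protons, and the instrument measures mass divided by charge. Two protons give (1846.9 + 2.015)/2, or 924.5, and three give (1846.9 + 3.022)/3, or 616.6. The singly charged ion near 1848 is often barely visible, and the reported mass is calculated from the multiply charged peaks. A purity of 97% is ample for blocking.

Unless your antibody supplier specifies otherwise:

1. Prepare enough primary antibody for two blots at your usual working dilution, and split it between two tubes.
2. Add peptide to one at five to ten times the antibody's weight, or about 1 to 5 µg/mL if that is unknown. Add the same volume of peptide solvent to the other.
3. Mix both gently for an hour at room temperature or overnight at 4 °C.
4. Probe two identical strips and image them at the same exposure.

Bands recognised through that epitope should fade or disappear with the peptide. If yours only partly fades, try five times more peptide with the overnight incubation. Freeze the remaining stock in small aliquots at -20 °C to avoid repeated thawing.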